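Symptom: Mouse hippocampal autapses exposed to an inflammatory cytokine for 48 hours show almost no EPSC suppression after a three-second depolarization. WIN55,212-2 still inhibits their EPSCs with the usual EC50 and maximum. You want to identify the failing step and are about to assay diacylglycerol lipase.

Action: Keep CB1 on the suspect list. WIN's high efficacy can mask a severe functional loss, probably through spare receptors. In exposed and control sister cultures, run curves for 2-AG (roughly 0.1–10 µM) and the partial agonist THC (roughly 0.01–1 µM), stimulating at 0.1 Hz. Compare fitted EC50s and maxima. If both drugs are weaker after exposure, CB1 signaling is impaired. If both match controls, pursue endocannabinoid supply. Not every lab sees this masking, so verify it in your autapses.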